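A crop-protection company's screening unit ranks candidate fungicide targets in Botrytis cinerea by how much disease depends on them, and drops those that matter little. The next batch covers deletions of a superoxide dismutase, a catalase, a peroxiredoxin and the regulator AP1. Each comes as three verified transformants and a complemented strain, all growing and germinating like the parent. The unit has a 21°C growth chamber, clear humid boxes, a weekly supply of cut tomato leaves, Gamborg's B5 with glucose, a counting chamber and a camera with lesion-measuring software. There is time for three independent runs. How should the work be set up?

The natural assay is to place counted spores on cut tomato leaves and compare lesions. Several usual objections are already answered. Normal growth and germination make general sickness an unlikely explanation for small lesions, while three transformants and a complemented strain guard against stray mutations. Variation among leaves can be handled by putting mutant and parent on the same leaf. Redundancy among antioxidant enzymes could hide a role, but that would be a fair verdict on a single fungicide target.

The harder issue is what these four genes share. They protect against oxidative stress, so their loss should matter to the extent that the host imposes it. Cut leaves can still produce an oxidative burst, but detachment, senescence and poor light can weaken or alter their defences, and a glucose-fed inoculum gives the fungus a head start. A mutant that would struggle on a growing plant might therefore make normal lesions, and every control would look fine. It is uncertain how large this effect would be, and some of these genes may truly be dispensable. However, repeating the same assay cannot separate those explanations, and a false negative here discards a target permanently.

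A useful second test has to change whatever might be making infection easy, so what could that be besides detachment? It could be tomato itself, which is only one of this pathogen's many hosts. General principles cannot say which plants are more demanding. Experimental results suggest that mutants poor at removing reactive oxygen may show little defect on cut tomato but a clearer one on attached bean, Nicotiana benthamiana and Arabidopsis, with the best host varying by gene. Support for this is still slight, and a weaker oxidative burst in tomato is only a suggested cause.

The unit should therefore bring in those plants and include their attached leaves with cut tomato from the first of its three runs, where any disagreement will expose the masking. All strains should be inoculated together at 21°C in humid boxes, using equal numbers of ungerminated spores. At 48–60 hours, targets should be ranked host by host on lesion size and frequency against the parent, dropping only those unimportant throughout.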